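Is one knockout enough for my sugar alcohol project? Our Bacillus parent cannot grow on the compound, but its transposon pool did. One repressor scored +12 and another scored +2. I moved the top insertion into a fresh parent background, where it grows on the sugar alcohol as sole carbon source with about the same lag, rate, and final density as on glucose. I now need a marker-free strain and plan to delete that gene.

Yes, make the single in-frame deletion. A huge score from a largely nongrowing pool can conceal a feeble grower, which is why one would ordinarily identify a partner repressor and build the double alongside both singles. But your insertion already gives glucose-like growth by itself in a fresh background. You have shown directly that one disruption is enough, so the +2 hit gives you no reason to build more strains. Verify the deletion, then run replicated growth curves beside the parent and the insertion strain to confirm that it retains the phenotype.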